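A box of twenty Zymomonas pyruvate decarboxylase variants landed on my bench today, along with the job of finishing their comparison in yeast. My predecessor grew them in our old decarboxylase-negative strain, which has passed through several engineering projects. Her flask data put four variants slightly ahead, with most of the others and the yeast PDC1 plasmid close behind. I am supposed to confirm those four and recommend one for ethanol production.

Tightly grouped rates arise either because the enzymes perform alike or because the cells run into another limit first. After so many projects, our strain could easily have acquired a defect that imposes such a limit. It would restrain the PDC1 control too, and repeating the top four would only remeasure the host.

What I need is the fraction of normal growth that PDC1 gives back. I'll revive the wild-type ancestor and run it in glucose flasks next to the host carrying PDC1 or empty vector. Exponential slopes of ln(OD) versus time give me the rates, and PDC1 over wild type gives me the fraction. Getting most of the way back would be reassuring, though there is no sharp threshold.

If it falls badly short, I won't count on fixing one suspect gene. I'll take a healthy parent, knock out PDC5 and PDC6 with Cas9, finish with PDC1 on ethanol and glycerol, and lose the guide plasmids. After rechecking the controls, I'll run all twenty, because her four may just have been lucky. Remaining ties go to extract assays, and I'll measure ethanol and by-products before recommending anything.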